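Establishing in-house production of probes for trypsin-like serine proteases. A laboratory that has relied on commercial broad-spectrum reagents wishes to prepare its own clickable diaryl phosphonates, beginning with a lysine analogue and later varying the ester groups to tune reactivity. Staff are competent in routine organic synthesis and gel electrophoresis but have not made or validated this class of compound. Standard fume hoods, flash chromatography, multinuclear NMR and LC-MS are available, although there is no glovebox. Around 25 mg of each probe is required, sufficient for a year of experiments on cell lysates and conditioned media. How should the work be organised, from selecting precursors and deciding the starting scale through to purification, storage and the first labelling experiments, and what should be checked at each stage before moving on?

Begin with a published diphenyl lysine probe from 5-azidopentanal, since mono-Boc aminopentanal cyclises and di-Boc barely condenses. Heat about 5 mmol of 5-bromopentan-1-ol with aqueous sodium azide, extract into ether, wash out inorganic azide, then oxidise with Dess-Martin periodinane. Small azides can explode, so use a shield and never distil them.

Condense with pent-4-ynyl carbamate, triphenyl phosphite and copper triflate in dichloromethane. No glovebox is needed. Confirm one phosphorus environment and the correct mass after chromatography.

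Reduce with polymer-supported triphenylphosphine in wet THF, piloting on 20 mg and checking that the alkyne and esters survive. Avoid basic water and alcohols, which attack the esters. Purify by acidic reverse-phase chromatography, requiring 95% purity. Store dry at −20 °C, with DMSO aliquots at −80 °C.

Label trypsin with 0.1 to 10 µM probe for 30 minutes, then click on a fluorophore in Tris-free buffer. Signal should disappear after heat or AEBSF pretreatment. Progress to inhibitor-free lysates and serum-free media, and only then vary the esters, screening catalyst and solvent for each phosphite.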